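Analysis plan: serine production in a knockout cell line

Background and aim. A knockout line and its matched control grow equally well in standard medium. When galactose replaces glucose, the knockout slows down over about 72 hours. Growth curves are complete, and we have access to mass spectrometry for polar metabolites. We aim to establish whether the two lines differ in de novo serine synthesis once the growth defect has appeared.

Design. We will give galactose-adapted cells a brief pulse of labeled glucose. The tracer need not be the growth sugar. Galactose enters glycolysis slowly, and ¹³C-glutamine labels 3-phosphoglycerate (3-PG) too weakly for a sound comparison of its products. Glucose labels 3-PG within minutes, while a block established over days can remain visible.

1. Grow both lines in unlabeled galactose for 72 hours, seeding the knockout more densely to match cell numbers at harvest.
2. Run a pilot to find the lowest dose of [U-¹³C₆]glucose that labels 3-PG well.
3. Add that dose to the existing medium as a small volume of concentrated stock. Do not wash or refeed, since this disturbs the culture.
4. Quench and extract separate wells at 10 and 30 minutes, with at least three replicates per line and time. Harvest unpulsed wells too.
5. Measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
6. Correct for natural abundance, then calculate each labeled fraction as (M+3)/[(M+0) + (M+1) + (M+2) + (M+3)].
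7. Confirm that 3-PG labeling is substantial and similar between lines. If it differs, divide product fractions by the 3-PG fraction as an approximate correction.
8. Compare phosphoserine and serine labeling. Favor 10 minutes if phosphoserine plateaus, and 30 minutes if medium serine dilutes the signal.

Interpretation. Lower product labeling from an equally labeled precursor will indicate a block downstream of 3-PG. Accumulated 3-PG with depleted phosphoserine and serine in unpulsed wells will support a block that preceded the pulse.

Limits. The assay compares the routing of newly supplied glucose. It gives neither absolute flux on galactose nor the usual carbon source, and it could miss a defect that glucose reverses within minutes. Validation is limited, so the unpulsed pools will serve as our check. Short galactose pulses have not been compared directly.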